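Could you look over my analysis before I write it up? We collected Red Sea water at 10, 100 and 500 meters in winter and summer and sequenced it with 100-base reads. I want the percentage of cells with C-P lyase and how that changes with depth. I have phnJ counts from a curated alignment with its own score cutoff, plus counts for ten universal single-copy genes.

Your whole estimate rests on matches of about 33 amino acids to one subunit. Other proteins can probably supply such matches despite curation, and phnJ can outnumber its partner phnI roughly tenfold while showing the reverse depth pattern.

Search phnI and phnM separately. For all three, compute hits ÷ length ÷ copies per carrier, and divide by your ten genes' average hits ÷ length. Compare values, taxonomic assignments and depth patterns in each season, and state a pathway percentage when these coincide. Failing that, present all three, tentatively preferring lower values from credible carriers.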